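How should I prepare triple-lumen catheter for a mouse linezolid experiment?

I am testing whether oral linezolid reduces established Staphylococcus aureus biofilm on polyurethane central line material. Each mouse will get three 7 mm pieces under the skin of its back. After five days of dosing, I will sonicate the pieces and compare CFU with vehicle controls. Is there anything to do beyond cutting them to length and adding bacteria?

Slit the pieces lengthwise before you add bacteria, and implant them with the open channels facing down onto the tissue. Inspect all three lumens, since a single cut can miss one.

Any channel left closed has nothing flowing along it and gets blocked by ingrowing tissue and immune cells. Linezolid may struggle to enter, while sonication will still shake the occupants onto your plates. That can hide the entire treatment effect.

After slitting, soak the pieces in serum overnight, incubate with about 10⁶ cells/mL for 90 minutes at 37°C, and rinse. Plate a few spares to check that attachment is even. Keep the three implants from overlapping, make sure none rolls over, and handle vehicle mice identically. Average their log10 counts to get one value per animal.

The evidence for slitting is modest, so try a positive control first. For S. aureus alone, intraperitoneal vancomycin at 55 mg/kg twice daily for five days is reasonable. If that fails, investigate access by comparing slit and whole pieces before blaming biofilm tolerance.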